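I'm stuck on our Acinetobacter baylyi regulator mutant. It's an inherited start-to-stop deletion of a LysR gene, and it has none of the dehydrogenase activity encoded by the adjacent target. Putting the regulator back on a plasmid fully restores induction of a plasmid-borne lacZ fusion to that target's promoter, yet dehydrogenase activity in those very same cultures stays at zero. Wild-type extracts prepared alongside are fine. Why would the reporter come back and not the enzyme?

Most likely the deletion damaged the chromosomal target's control region. LysR genes are often divergent from their targets, and a start-to-stop deletion can remove promoter or binding sequence overlapping the regulator's coding region. Your reporter carries its own intact promoter, so it only shows that the regulator and inducer work.

Sequence from the deletion through the whole target gene, and run target RT-qPCR on induced wild type and complemented mutant.

- If the transcript is missing, suspect lost promoter sequence or interference from a scar or cassette. Rebuild with an early stop codon or a small internal deletion well away from the target.
- If the transcript is normal, look for a mutation in the dehydrogenase gene or its ribosome binding site, perhaps introduced on a PCR-made homology arm. Remaking the mutant in your wild type fixes that too.
- If both sequence and transcript are normal, the strain may lack a partner subunit or cofactor. Expressing the dehydrogenase from an independent promoter tests that, and genome sequencing is the fallback.

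Natural transformation gives you a shortcut. Add a wild-type PCR product spanning the locus and, if the enzyme is needed for growth on its substrate, select on that as sole carbon source alongside a no-DNA control. Rescue places the fault within that fragment.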